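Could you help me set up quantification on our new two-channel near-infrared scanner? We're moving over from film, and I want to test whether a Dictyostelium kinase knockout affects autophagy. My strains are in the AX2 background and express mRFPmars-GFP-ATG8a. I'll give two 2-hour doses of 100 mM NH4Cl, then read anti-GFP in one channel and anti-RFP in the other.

Draw your box around the roughly 54 kDa band shared by both channels, which should be joined RFP-GFP. On conventional blots this product appears without detectable free GFP and weakens when ATG12 or ATG16 is missing. Autolysosomes are its likely source, though other cleavage, including during lysis, is possible. On your scanner, add untreated lanes and confirm that NH4Cl reproducibly boosts it more in wild type than in an expression-matched ATG12 knockout. Once it passes, score your mutant's joined band against those two controls, all treated alike.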